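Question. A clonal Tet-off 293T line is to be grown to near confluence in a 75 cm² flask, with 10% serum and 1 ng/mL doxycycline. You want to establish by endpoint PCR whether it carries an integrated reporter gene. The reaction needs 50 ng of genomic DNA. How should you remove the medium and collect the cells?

Model answer. Changing liquid over a loosely held layer can dislodge it, which misleads whenever the result depends on continued contact. Microneedle patches that lift out of skin, for example, make a drug seem unable to cross. Rinsing also tends to lower the week's output from adherent 293T producers, probably by disturbing them.

Some cells may well wash away here. However, those remaining belong to the same clone, and the flask holds millions where thousands would supply the reaction. Their loss cannot change whether the gene is present.

Aspirate, rinse with buffered saline, trypsinise and pellet as usual. Extract the DNA and run the PCR with ordinary positive and negative controls.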